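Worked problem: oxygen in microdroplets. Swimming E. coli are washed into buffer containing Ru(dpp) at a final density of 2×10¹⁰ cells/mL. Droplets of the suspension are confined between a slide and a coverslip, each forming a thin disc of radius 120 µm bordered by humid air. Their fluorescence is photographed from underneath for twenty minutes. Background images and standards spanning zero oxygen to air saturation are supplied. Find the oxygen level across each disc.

Direct conversion of the full image is appropriate here. It breaks down in droplets wide enough to develop an anoxic middle, where bacteria become immotile, collect on the lower glass and weaken the fluorescence just as oxygen would. Such a region has to be located separately and left out of the conversion.

The deciding quantity is the penetration length, L = √(D·c_sat/(k·n)), which combines oxygen diffusivity, saturation concentration, uptake per cell and cell density. For this suspension in buffer, L is around 600 µm. The radius is only a fifth of that, so oxygen reaches the centre and the cells remain swimming and suspended.

Begin by removing the background and averaging the signal at each distance from the border. Express it relative to the air standard as F, and express the zero-oxygen standard the same way as F₀. Then evaluate c/c_sat = (F₀/F − 1)/(F₀ − 1) at all positions, centre included. If the standards do not follow linear Stern–Volmer quenching, read concentrations from their empirical curve. Flag any dense rim of cells, and keep the edge value as measured.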